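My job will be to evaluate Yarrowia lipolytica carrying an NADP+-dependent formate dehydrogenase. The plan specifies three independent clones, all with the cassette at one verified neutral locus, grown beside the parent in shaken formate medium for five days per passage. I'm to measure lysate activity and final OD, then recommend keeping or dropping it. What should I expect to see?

Position effects would be the obvious worry, but the shared neutral locus disposes of those. What bothers me is adding reductant to cells that are struggling to respire. Electrons meant for building biomass can end up making oxidants, and I would see only the balance.

With formate inhibiting complex IV and the cassette supplying NADPH, I might get good activity, flat OD, and a mistaken recommendation to drop it. Results from other labs are inconsistent, so I have to find out for this strain.

The enzyme could be raising reactive oxygen species enough to hide a real benefit. I'll grow both strains with 10 mg/L butylated hydroxytoluene or matched acetone, and compare dichlorofluorescin diacetate signals per OD. If I'm right, the construct should raise the signal, the antioxidant should lower it, and growth should improve disproportionately in the combination. Equal gains won't count. If protected transformants show that extra gain and beat the protected parent, I'll recommend keeping the cassette.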